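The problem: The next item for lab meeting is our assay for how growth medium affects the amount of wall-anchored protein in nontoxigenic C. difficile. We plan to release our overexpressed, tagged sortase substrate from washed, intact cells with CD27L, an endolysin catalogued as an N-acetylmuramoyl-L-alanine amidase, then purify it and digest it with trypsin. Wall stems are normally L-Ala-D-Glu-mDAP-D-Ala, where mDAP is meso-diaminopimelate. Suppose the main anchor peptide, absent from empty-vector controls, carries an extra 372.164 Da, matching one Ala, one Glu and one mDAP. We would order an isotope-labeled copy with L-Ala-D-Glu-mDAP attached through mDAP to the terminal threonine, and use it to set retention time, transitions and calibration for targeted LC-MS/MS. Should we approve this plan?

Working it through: The arithmetic works, since Ala, Glu and mDAP residues contribute about 71.037, 129.043 and 172.085 Da. Absence from empty-vector controls ties the peptide to your substrate, and attachment through the mDAP side-chain amine fits sortase chemistry. I see little reason to doubt the composition.

However, an amidase acting on the normal stem should leave four residues, adding about 443.202 Da. You are one alanine short, and the stem has an alanine at each end. Your structure assumes that the cell removed D-Ala. That is plausible, because C. difficile is known for extensive L,D-transpeptidase activity and stem trimming. But cleavage between L-Ala and D-Glu during release would leave D-Glu-mDAP-D-Ala, with exactly the same formula.

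Does the catalogue entry exclude that? It favors your reading, but an amidase label can rest on homology and lysis without identifying the bond cut, and intact cells bring their own hydrolases. Neither better mass accuracy nor the empty-vector control separates these isomers. The alternative also explains the mass from the ordinary stem with a single cut, so I regard it as a serious risk, though far from established.

Would the wrong isomer still serve as a standard? It would share the precursor mass and many backbone fragments, which could make it look convincing. Yet it could elute elsewhere, fragment in different proportions and experience different ion suppression. Because you would use it to set the retention window, transitions and calibration, you could miss the real peptide or misquantify it, and matrix effects need not cancel between growth media.

The native peptide can settle this. Fragments that have lost Glu while retaining Ala on mDAP would support D-Glu-mDAP-D-Ala, whereas an Ala-Glu fragment with its complementary ion, the peptide carrying mDAP alone, would support yours. Loss of alanine by itself would not decide it, since both can do that.

I would hold the order until you have examined the native peptide's MS/MS spectrum for those ions, then approve synthesis of whichever isomer it supports.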